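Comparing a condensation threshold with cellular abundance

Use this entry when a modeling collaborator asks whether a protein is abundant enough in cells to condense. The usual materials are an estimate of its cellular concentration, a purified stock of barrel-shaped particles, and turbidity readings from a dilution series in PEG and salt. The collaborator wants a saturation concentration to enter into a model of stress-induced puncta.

A threshold taken straight from those readings may describe the clumping of barrels, giving the model a number unrelated to condensation. Assembly can sequester flexible regions, whereas chaperones in cells may release subunits. Control the assembly state before fitting anything.

1. Establish how much urea frees the subunits. Follow size by light scattering and folding by circular dichroism, accepting some helix loss. Use the smallest amount that dissociates barrels and preserves the core, since urea opposes condensation. Stop if the core fails first or oligomerization is what drives condensation.

2. Expose the protein to urea before PEG and salt, and maintain it afterward to prevent reassembly. With premix fraction f, the diluent requires (final urea − f × premix urea)/(1 − f). One volume of 128 µM protein in 4 M urea plus three volumes of 2.67 M urea, 133 mM NaCl and 13.3% PEG 8000 gives 32 µM, 3 M, 100 mM and 10%, respectively. Buffer both with 20 mM HEPES, pH 7.6. Adjust this single-protein recipe to your titration.

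3. Record 350 nm turbidity at five minutes and differential interference contrast images at fifteen, at room temperature. Count only droplets as positive, because aggregates and oligomers also scatter.

4. Run protein with buffer only, urea only, and PEG plus salt beside the full mixture to reveal what droplets require.

5. Test an assembly-defective mutant without urea to distinguish subunit release from denaturation.

6. Obtain the threshold from a protein-by-salt grid, preferably using that mutant. A threshold in urea is probably too high, and either too little or too much salt can suppress droplets.

7. Check fusion, wetting or bleaching recovery, because round droplets can be partly gelled.

8. Report the threshold with its conditions. It applies to free subunits in PEG, so total cellular abundance above it does not prove that puncta are condensates.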